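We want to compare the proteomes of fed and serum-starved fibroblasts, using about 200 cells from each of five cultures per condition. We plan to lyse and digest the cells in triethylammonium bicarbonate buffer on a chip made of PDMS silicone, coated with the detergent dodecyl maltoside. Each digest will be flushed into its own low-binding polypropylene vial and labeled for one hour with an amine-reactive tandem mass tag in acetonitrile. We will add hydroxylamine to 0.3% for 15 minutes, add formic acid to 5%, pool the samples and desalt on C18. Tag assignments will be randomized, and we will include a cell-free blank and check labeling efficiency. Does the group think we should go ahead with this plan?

Two hundred fibroblasts contain a few tens of nanograms of protein, so loss to surfaces could matter. Bare PDMS is hydrophobic and adsorbs protein, but dodecyl maltoside masks it with a hydrophilic layer, and the digests then move into low-binding vials. Pooling ten samples gives up to a few hundred nanograms, enough to quantify abundant and moderately abundant proteins.

PDMS can also take up small organic molecules, and acetonitrile could disturb the detergent coating. That would be a concern if we labeled on the chip. Here the tag and its solvent meet the peptides only in polypropylene, so the silicone has no opportunity to deplete the reagent.

Could anything carried over compete for the tag? Its activated ester reacts with primary amines, while triethylammonium bicarbonate supplies only a tertiary amine and holds a suitable, mildly alkaline pH. Dodecyl maltoside has no amine at all. Hydroxylamine at 0.3% for 15 minutes consumes leftover reagent before pooling, preventing tags from crossing between samples, and the efficiency check would reveal incomplete labeling.

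At cleanup, 5% formic acid is roughly 1.3 molar, ample to overcome ordinary digestion buffer and acidify the peptides for C18. The tags are attached through stable amide bonds, and unwanted formylation is mainly a concern with concentrated acid or long exposure. Acetonitrile weakens retention, but the routine dilution or drying involved in loading a labeled pool takes care of that. By then the samples are combined, so cleanup losses are shared across conditions. Upstream, five cultures per condition provide real replication, randomized tags guard against channel bias, and the blank shows the background.

Yes, we should go ahead as planned. The steps are chemically compatible, and we can be reasonably confident that they will give a sound comparison of fed and starved cells.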